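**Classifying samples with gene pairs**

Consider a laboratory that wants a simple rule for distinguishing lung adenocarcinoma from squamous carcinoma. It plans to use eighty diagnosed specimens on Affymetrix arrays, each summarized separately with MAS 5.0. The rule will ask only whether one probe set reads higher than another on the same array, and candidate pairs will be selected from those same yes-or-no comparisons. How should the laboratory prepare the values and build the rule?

MAS 5.0 values often carry intensity-dependent skew, visible as curvature when log ratios between arrays are plotted against average intensity. This matters when a gene's values are compared across arrays, as in a t-test, because differing curves inflate variance and produce missed and false hits. Such analyses call for subtracting per-array lowess curves fitted to a common rank-invariant set.

Here, both selection and prediction use only order within an array. A smooth distortion that stretches or compresses the intensity scale while preserving order leaves the brighter member of every pair brighter. Each comparison has the same answer with or without that distortion, so the standard pair procedure applies.

1. Perform ordinary quality checks for degraded RNA and failed hybridizations, and remove the control probe sets.

2. Set aside a test group containing both tumor types before examining any pairs. Keep all material from a given patient on the same side of the split.

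3. For each pair of probe sets i and j, record whether i exceeds j on each training array. Treat ties consistently.

4. Calculate p1, the fraction of adenocarcinomas in which it does, and p2, the corresponding fraction of squamous carcinomas. Score the pair as |p1 − p2|.

5. Choose the pair with the highest score. If p1 exceeds p2, call a specimen adenocarcinoma when i exceeds j and squamous carcinoma otherwise. Reverse the calls if p2 is larger.

6. Fix the rule and apply it once to the test group, reporting accuracy for each tumor type. If cross-validation is used instead, repeat pair selection inside every fold.

None of the scoring or prediction steps compares an expression level on one array with a level on another. The laboratory should build its classifier directly from the MAS 5.0 values, with no added curve correction.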